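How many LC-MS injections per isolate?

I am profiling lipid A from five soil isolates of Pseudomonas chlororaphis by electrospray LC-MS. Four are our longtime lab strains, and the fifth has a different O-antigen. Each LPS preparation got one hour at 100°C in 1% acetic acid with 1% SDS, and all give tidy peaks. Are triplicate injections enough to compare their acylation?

That different O-antigen hints at a different core, which might resist cleavage. Reinjecting would then just remeasure an unrepresentative fraction. Nobody knows how common this is, so silver-stain a gel of treated and untreated LPS. If the ladder survives, try acid and SDS at 2% each, then 4%, sampling hourly for four hours. A strain can need roughly quadruple the acid, detergent and time. Use the mildest treatment that clears the ladder. If you escalated, confirm the profile on independently prepared LPS using 1 M acetic acid at 100°C for 1.5 to 4 hours.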